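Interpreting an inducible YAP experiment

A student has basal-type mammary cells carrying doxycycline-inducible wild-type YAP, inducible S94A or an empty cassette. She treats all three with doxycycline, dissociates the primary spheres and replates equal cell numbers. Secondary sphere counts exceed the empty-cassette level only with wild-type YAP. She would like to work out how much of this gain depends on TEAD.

Start with a simplified additive model. A count equals B + T + U, where B is baseline, T is YAP's contribution through TEAD, and U is its contribution through other partners sharing that surface, such as SRF.

Subtracting the empty-cassette count leaves T + U. Since S94A can erase both terms, its inactivity fits any division between them, including a negative T.

Separating the terms requires removing TEAD while keeping YAP wild-type. Deplete all expressed paralogs in both the YAP and empty-cassette lines. Their counts become B′ + U and B′, so subtraction cancels the new baseline. Dividing by the corresponding difference under control shRNA gives:

R = U / (T + U).

Thus, R near zero supports TEAD dependence, R near one argues against it, and R above one suggests that TEAD restrains the response, as it can for mammospheres.

The derivation assumes healthy cells and effective depletion, so inspect viability and raw counts, and require CYR61 and ANKRD1 to decline. Surviving TEAD inflates apparent independence, making intermediate values ambiguous. Evidence identifying U with SRF is narrow, so check by repeating the calculation with SRF depleted.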